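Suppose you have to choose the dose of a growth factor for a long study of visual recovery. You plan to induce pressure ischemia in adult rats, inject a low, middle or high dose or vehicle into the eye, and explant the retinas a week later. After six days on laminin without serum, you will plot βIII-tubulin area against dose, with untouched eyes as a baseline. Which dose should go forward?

Before fitting that curve, ask which cells are labeled. After ischemia and injection, more glia leave the explant, and dozens make βIII-tubulin, versus a handful at baseline. Area includes them, to an extent we don't know, so your best dose could partly reflect glia.

So stain for GFAP and nuclei as well. Without knowing the dose, circle each explant and count the tubulin-positive, GFAP-negative fibers passing 200 µm from its edge. Where an axon follows glia, trace it, because blanking GFAP pixels would lose it. Plot those counts, and choose your dose from that curve.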